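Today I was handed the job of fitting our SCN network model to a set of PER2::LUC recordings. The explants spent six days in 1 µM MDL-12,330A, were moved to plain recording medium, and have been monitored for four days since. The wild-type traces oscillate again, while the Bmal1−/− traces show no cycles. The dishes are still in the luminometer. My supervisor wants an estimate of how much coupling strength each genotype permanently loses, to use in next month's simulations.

I should get a second washout and at least another week of recording before fitting anything. Bmal1−/− explants generally stay silent after one change out of this inhibitor and resume after the next, so the wild types' recovery tells me little about them. Fitting now could turn a temporary silence into permanently lost coupling. I'll ask for every dish to get fresh, drug-free medium, then compare recurring peaks with each explant's pretreatment intervals. The cause is unknown and the evidence is slim, so I'll score both stages separately before deciding whether the model needs any permanent loss.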